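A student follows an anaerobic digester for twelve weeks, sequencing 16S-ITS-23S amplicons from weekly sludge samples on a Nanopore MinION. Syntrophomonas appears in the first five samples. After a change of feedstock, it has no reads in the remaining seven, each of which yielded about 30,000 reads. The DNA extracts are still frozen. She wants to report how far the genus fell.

**1. Can she report a fall to below 3/30,000, or 0.01%?**

No. The 95% ceiling is approximately 3/(N × r), where N is read count and r is the organism's recovery relative to the community. She has not measured r, and it can be nearly zero. Even a genus making up a tenth of the community can yield no reads.

**2. Don't the early positives show that recovery is adequate?**

They show only that something in the genus was detectable then. The new feedstock might favor strains that amplify poorly or are misassigned.

**3. What should she do?**

She should classify the unfiltered reads and inspect unassigned variants and related genera. She should then test the same extracts by short-read 16S sequencing with different primers, including known positives and extraction blanks. A signal clearly above the blanks exposes a false negative. Otherwise, that assay's validated detection limit supplies the ceiling. Until then, she gives no percentage. Evidence for severe dropout is limited and mixed, so she should also check her Nanopore workflow with a mock community of digester strains.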